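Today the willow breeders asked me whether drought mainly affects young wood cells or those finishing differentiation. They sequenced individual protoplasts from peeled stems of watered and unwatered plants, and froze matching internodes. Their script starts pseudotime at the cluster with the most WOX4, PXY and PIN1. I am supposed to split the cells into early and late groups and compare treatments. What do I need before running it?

My answer hinges on which end is early. Peeling strips away most initials, so their starting cluster could be ray parenchyma, an endpoint. I might report a ray response as a progenitor response. In situ staining near the cambium would fit either identity.

I'll first sequence microdissected rays, vessels and fibers, and label clusters where transcriptome-wide correlation and shared upregulated genes agree. Then I'll orient pseudotime toward those endpoints and compare treatments. Evidence from other labs is mixed, so I must test the ray match in these willows.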